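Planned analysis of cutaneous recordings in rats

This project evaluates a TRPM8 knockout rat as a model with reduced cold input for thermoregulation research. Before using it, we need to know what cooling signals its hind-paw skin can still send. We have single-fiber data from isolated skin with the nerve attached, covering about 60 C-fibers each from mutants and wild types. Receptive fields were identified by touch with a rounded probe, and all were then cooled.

Sixty sampled fibers describe the common types well but cannot exclude rare ones. By the 3/n rule, an unobserved class could amount to about 5% of the population. A class that small, whether touch-sensitive or not, could deliver a substantial cold signal in an animal we had assumed to have little.

The central addition to this plan is thus a cold-guided search of mutants and wild types alike.

1. Maintain the preparation at 33–35°C under increased flow. This lets the skin recover quickly and exposes fibers that a 30–32°C bath could hide.
2. Prepare strands containing C-fiber activity and between one and five mechanical fields. Tune amplification on these so that low-amplitude spikes register.
3. Sweep 1 cm³ of ice slowly across the corium, leaving a small gap. Mark places where vigorous discharge begins at once and fades soon after withdrawal.
4. Enclose each place in a ring and check that the unit is single. Once it has rewarmed, lower the temperature to about 7°C over one minute.
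5. Determine whether the unit also responds to mechanical stimulation.
6. Record the outcome for all strands, even unresponsive or multi-unit ones, and express incidence as positives over total tested. Examine at least 100 mutant strands, with comparable effort in wild types.

Responder prevalence will be calculated from the probe sample alone. Ice-located units are selected for strength and will be graphed apart before any combined analysis. Both samples must share a holding temperature, so we will repeat probe recordings where necessary.

We will compare thresholds, peak rates, spike totals and static fractions. The last is the proportion of spikes in the near-plateau period, for example seconds 16–60 if our thermal trace supports that window.

The evidence for this approach is limited and may not transfer to rats, so we will first check that it locates cold fibers in wild types. Any claim that a class depends on a channel will require a blocker experiment.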